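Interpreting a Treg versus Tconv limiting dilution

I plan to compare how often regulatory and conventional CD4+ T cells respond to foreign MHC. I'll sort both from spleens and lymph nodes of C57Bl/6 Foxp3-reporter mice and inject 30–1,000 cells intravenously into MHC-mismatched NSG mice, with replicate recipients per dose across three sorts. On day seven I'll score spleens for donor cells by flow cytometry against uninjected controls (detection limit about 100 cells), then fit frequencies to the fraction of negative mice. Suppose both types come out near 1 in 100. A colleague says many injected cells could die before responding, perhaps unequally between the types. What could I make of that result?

Your fit estimates how often an injected cell produces a detectable splenic clone. That is the responder frequency multiplied by the chance that a responder survives, reaches antigen and leaves about 100 descendants in the spleen by day seven. Random cell loss preserves the single-hit curve, so a good fit would not reveal it.

Your colleague's concern is large enough to matter. Sorting, injection and trapping in lung and liver commonly leave only a minority of transferred T cells in lymphoid tissue. If roughly 10–30% of responders succeeded, your 1% would reflect a true frequency of about 3–10%. Equal losses would cancel in the comparison, but there is a specific reason to expect unequal ones. Activated conventional cells make their own IL-2, whereas Tregs depend on other T cells for it, and NSG mice have none. A threefold Treg disadvantage is quite plausible and would hide a threefold higher precursor frequency. It also makes it worth checking that the cells in positive Treg recipients still express the reporter, since contaminants or cells that lose Foxp3 could outgrow the rest.

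I would also consider the NOD background's endogenous Mtv-3 superantigen, which stimulates Vβ3+ cells. These make up roughly a few percent of B6 CD4 cells, enough to contribute substantially to a 1% result in both populations without conventional allorecognition.

You could conclude that both types yield detectable clones at about 1 in 100 in this host, probably a lower bound on their responder frequencies. You could not conclude that they are equally alloreactive. To get closer, exclude Vβ3+ cells, support the Tregs with IL-2 complexes, and include MHC-matched hosts to check for background expansion. Measuring recovery of each type a day after a larger transfer would estimate the early losses, though not later differences in clonal growth.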